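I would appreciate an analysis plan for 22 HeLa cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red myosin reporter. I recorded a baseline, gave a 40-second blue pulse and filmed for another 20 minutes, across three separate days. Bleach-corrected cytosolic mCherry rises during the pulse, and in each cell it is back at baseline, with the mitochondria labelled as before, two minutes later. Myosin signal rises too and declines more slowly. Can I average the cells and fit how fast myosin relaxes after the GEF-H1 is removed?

Yes, you can. The concern in experiments like this is that plain TOM20-LOV2 can aggregate and leave cargo in the cytosol after the light goes off. When that happens, a slow downstream decline may just reflect continued stimulation, and it deserves particular attention after long illumination. In your recordings, however, every cell returns its cargo to mitochondria and its cytosolic signal to baseline. The input has ended, so keep your anchor and analyse the full set in the usual way.

1. Subtract background from the myosin channel and correct it for bleaching. Use the same rule for drawing measurement regions in every cell.

2. Divide each trace by its own mean before the pulse, and align all traces to the moment the light went off.

3. Plot the individual traces with their mean, and show cytosolic mCherry on the same time axis. Readers can then see when the stimulus ended.

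4. Start the fit once mCherry has reached baseline and myosin has passed its peak. Earlier frames mix the removal of GEF-H1 with the relaxation you want to measure.

5. Fit M(t) = P + A × exp(−t/τ), with t counted from the start of that window. Leave the plateau P, amplitude A and time constant τ free. The half-time is τ × ln 2, and a plateau near one means that myosin returns to its resting level.

6. Inspect the residuals, and fit individual cells to check that the mean represents them. Summarise the estimates by day so that your uncertainty includes variation between experiments. If the traces are still falling at the last frame, say that the plateau is poorly constrained.

You can report the slower decline as relaxation downstream of GEF-H1 recapture. No cells need excluding for failed recovery, and you need no extra recordings to make up for such losses.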